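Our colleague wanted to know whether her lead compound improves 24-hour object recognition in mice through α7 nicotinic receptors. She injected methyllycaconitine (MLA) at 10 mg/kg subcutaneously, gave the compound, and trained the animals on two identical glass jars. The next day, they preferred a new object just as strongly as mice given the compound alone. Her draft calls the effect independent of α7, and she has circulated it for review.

Injecting MLA is customary, but this dose may occupy only around a sixth of brain α7 receptors, so failure to block is inconclusive. She should repeat the experiment with a blocker chosen by measured brain occupancy. NS-6740, given at 10 mg/kg subcutaneously ten minutes before a low effective compound dose, should occupy nearly all of them. Because the evidence is limited and differs among laboratories, she should confirm this by comparing forebrain radioligand binding in blocker-treated and vehicle-treated mice. Meanwhile, her draft should say that α7 has not been excluded.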